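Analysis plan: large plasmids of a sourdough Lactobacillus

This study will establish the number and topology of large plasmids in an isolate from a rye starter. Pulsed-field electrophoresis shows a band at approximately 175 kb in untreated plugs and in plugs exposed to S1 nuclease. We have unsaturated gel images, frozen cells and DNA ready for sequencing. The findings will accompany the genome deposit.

The gel sets only a lower limit on the count. A large circle may remain in the untreated well and, once linearized by S1, co-migrate with the visible plasmid. Showing that S1 is active, or that the visible plasmid is linear, would not rule this out. Our conclusions will rest chiefly on steps 4 and 5.

1. We will compare lanes with equal loading. A stronger or broader band after S1 will count only as a hint of overlap, since loading and copy number also affect intensity.
2. We will sequence the genome and follow up every contig that joins neither the chromosome nor a known plasmid, giving priority to those with replication genes. Deep coverage will not be taken as proof that the replicons are resolved.
3. Candidate circles will be tested with primers facing outward from the contig ends, and the junction products will be sequenced.
4. Each replicon will receive its own probe, checked for cross-hybridization. Both lanes will be blotted with the wells included. A retained circle should give signal in the untreated well and in the S1 band. Signal in both bands shows migration but does not establish linearity. Failure to hybridize with another plasmid's replication gene will not exclude a divergent replicon.
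5. Laboratories differ on whether untreated circles stay in the well, so every plasmid will be digested with a single cutter whose site is far from any putative ends. Circles should give one full-length fragment and linear plasmids two shorter ones, of which a probe may detect only one. An enzyme that cuts the chromosome but spares a retained circle should leave that circle's signal in the well.
6. Every replicon will be matched to the gel. Unequal contig lengths will not exclude overlap, because linear plasmids can assemble short, possibly through loss of terminal repeats.

An exact count will be reported only from the validated assembly. Otherwise, we will report at least one plasmid of approximately 175 kb, possibly linear, and state that a co-migrating plasmid cannot be excluded.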